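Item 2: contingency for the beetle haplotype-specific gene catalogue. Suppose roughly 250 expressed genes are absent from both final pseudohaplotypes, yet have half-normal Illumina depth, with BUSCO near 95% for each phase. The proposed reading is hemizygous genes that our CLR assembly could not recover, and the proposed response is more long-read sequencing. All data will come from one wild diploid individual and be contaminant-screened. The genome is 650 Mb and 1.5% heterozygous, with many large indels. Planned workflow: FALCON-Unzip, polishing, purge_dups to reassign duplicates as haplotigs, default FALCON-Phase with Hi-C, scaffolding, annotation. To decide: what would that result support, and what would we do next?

Half-normal Illumina depth suggests that these genes are present in one copy. Using a single individual excludes differences between specimens, and contaminant screening makes foreign DNA less likely. Sex-linked genes in a male would also have half depth, but that would not explain their absence from both outputs. BUSCO near 95% offers little reassurance, because conserved genes are seldom haplotype-specific and 250 others could vanish without moving the score.

Absence from the final files is not necessarily a failure to assemble. Long reads usually recover single-copy sequence at adequate depth, and several later steps can remove it. FALCON-Unzip may put a hemizygous gene on a haplotig. Polishing can leave frameshifts that defeat annotation, but should not erase the nucleotide sequence. Besides removing redundancy, purge_dups can move a largely duplicated contig out of the primary set together with any unique insertion it carries. That is harmless only if the reassigned sequence is carried forward.

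FALCON-Phase does not guarantee this. It builds its two outputs from primary contigs and the haplotigs that it can place against them, so haplotigs that are unplaced or filtered out can be omitted from both phases. At 1.5% heterozygosity with many large indels, those carrying haplotype-specific sequence are particularly liable to align poorly or ambiguously. The workflow could thus discard the very genes being catalogued after assembling them correctly. More reads would pass through the same filters and could suffer the same loss.

The result would support probable hemizygosity, but would not yet implicate the CLR data. Before any sequencing is ordered, the 250 sequences should be aligned to the retained outputs of each stage, including the original Unzip contigs, purged sequences and unplaced haplotigs, and to the raw long reads. Genes found in intermediate contigs should be restored to the catalogue, with phase assigned only where the evidence permits. Those found only in reads call for local reassembly. Further long-read sequencing is justified only for genes that the existing reads cover inadequately.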